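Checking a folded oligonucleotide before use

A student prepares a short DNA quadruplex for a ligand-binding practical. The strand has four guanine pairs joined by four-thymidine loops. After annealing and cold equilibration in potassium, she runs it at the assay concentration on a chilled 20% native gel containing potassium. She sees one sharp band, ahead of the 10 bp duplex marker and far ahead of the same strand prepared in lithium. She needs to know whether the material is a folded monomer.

Native gel mobility depends on loop topology as well as strand number. This causes ambiguity when a band runs near or behind the unfolded strand, because some two-tetrad monomers share that region with multimers. Such bands need NMR, melting and dilution evidence before strands can be counted.

Here the only band has outrun both the unfolded control and the 10 bp marker. Multimers of this strand would run well behind it, so the conventional reading holds. The student should record a compact monomer at the concentration loaded and proceed with the binding assay.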